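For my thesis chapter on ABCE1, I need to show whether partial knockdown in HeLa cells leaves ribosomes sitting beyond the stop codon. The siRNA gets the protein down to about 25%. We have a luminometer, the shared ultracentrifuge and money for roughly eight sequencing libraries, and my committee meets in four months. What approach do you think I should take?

I'd do ribosome profiling, since it shows ribosome position directly. Run three control and three knockdown replicates, reserving two libraries for failures or a second siRNA. Start now to allow for sequencing queues.

Harvest around 72 hours, blot every replicate, and flash-freeze without cycloheximide pretreatment. Digest with RNase I in about 150 mM salt, since high salt can release unrecycled ribosomes. With mild micrococcal nuclease digestion, high salt may instead raise 3′UTR reads, even in controls. That isn't settled, so match salt and digestion across samples and check your controls' background. Cut 20 to 34 nt and aim for 20 million mRNA reads each.

Compare 3′UTR-to-CDS density, stop codon peaks and queuing about 30 nt upstream. Downstream reads without frame preference favour failed recycling over readthrough.

The remaining 25% may sustain recycling, so try deepening the knockdown first. Luciferase reporters are a useful follow-up for readthrough or reinitiation, but miss ribosomes that simply sit there.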